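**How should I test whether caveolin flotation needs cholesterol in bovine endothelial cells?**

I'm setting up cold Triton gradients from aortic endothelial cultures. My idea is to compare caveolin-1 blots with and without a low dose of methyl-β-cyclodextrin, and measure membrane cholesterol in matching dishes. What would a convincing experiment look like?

Most people confirm depletion with a cholesterol assay and take rescue by cholesterol as proof of cause. The trouble is that the assay can reject a treatment that works, and the rescue can succeed without revealing what the treatment removed.

In mouse N2a cells, mild cyclodextrin can move insulin-degrading enzyme and part of the flotillin out of buoyant fractions with bulk cholesterol unchanged. Phosphatidylcholine and sphingolipid shares go down, and cholesterol add-back still brings the proteins back. Whether those lipids or an overlooked surface cholesterol pool explain it remains unsettled. Different labs get different results, and your cells are another system, so treat this as something to check for.

Set up these dishes on at least three separate occasions:

- Give one set 5 mM cyclodextrin for 30 minutes at 37°C without serum.
- Give a second set vehicle on the same schedule.
- Treat a third, then add 1 mM water-soluble cholesterol for 30 minutes at 37°C. Other rescue recipes may do equally well.
- Treat a fourth, then allow 30 minutes without cholesterol.

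Fractionate every set, even if cholesterol hasn't budged. Calculate the floating share of caveolin-1 and flotillin, and blot membrane totals so that protein loss doesn't pass for redistribution.

Alongside cholesterol, measure phosphatidylcholine and sphingolipids using thin-layer chromatography with standards. Normalize each to milligrams of protein, since shares don't give absolute losses. Look for overshoot after add-back and rebound in the fourth set.

If you need separate evidence, reduce cholesterol synthesis genetically. The same shift with other lipids steady supports cholesterol's involvement without establishing cyclodextrin's mechanism.

When nothing changes, check surface cholesterol before using more reagent. When caveolin moves, only cholesterol drops, and add-back alone restores both, report cholesterol loss as a supported cause. When it moves with other lipid losses or no measurable loss, call it cyclodextrin-sensitive.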